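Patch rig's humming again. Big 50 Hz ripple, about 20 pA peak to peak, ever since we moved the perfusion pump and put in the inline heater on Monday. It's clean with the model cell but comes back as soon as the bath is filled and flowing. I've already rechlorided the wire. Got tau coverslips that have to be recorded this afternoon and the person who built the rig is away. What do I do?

Most likely the perfusion line is carrying mains hum into the bath from the heater or pump. With the bath full, unplug the heater at the wall, then the pump, and see which kills the ripple.

If it's the heater, connect its ground or shield to the rig's common ground at one point only. If it's the pump, move it back outside the cage and put drip chambers in the inflow and outflow to break the saline path. If neither helps, look for leaks or salt creep under the chamber and check the bath ground connection.

Give it twenty minutes, then fall back on gravity feed with the offender unplugged. If that means recording at room temperature, include controls today, since kinetics will differ from your warm recordings.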